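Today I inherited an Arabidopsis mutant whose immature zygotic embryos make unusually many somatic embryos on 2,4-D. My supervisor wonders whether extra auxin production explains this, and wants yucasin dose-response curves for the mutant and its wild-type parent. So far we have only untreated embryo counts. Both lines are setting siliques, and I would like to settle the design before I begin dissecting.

Above all, I must give both genotypes one day on induction medium without yucasin. Embryos that meet it immediately after excision can all die. If I dissected onto the dose series, both curves could drop to zero, hiding any difference between the lines and exaggerating their need for auxin synthesis. The solvent plates would look perfectly normal all the while.

After that day, I will transfer every explant to medium with 0, 50, 100 or 150 µM yucasin, keeping DMSO at 0.1%. The wait costs little, since new embryo identity will not be detectable for roughly another five days.

For each line and dose, I will record whether explants enlarge or turn white and stop growing. They come off 2,4-D on day 14, and I count on day 21. I will compare yields only at doses that both lines survive, and interpret no zero without evidence of living tissue.

Support for the timing effect is slim, and this mutant may respond differently. A few spare embryos, exposed either at once or a day later, will let me check.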